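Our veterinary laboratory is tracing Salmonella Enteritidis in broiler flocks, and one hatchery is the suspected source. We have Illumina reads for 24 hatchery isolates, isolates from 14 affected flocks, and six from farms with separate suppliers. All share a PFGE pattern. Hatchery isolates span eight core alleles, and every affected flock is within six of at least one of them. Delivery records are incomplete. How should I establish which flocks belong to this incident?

Assign flocks by their position in a rooted tree. A widespread lineage can reach unconnected suppliers, leaving an unrelated isolate fewer alleles from hatchery isolates than those are from one another. A cutoff cannot resolve that overlap. The useful evidence is the handful of variants that consistently separate the hatchery clade from its neighbors.

1. Keep all the hatchery isolates, since they distinguish shared variants from individual ones. Use the separately supplied farms as unrelated controls, and add an outgroup with the same sequence type but another PFGE pattern.

2. Call core alleles both from assemblies and directly from reads, then combine the calls. Ignore missing loci pairwise. Assembly-based calls alone are reasonable, but read-based calls alone may leave decisive loci uncalled.

3. Build a neighbor-joining tree and root it on the outgroup. This choice matters greatly. UPGMA assumes equal rates and can attach a close outsider before a divergent true member. Avoid deciding from single linkage or minimum spanning trees too.

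4. Provisionally accept flocks inside the clade containing the hatchery isolates and flocks with documented deliveries. Show distances alongside it.

5. Confirm with whole-genome MLST, SNPs or both, however small the distances. For SNPs, map to a close, preferably closed reference, remove dense variants (three or more within 1,000 bases), and build a bootstrapped maximum likelihood tree. Recount SNPs without the outgroup.

6. Verify that the controls fall outside, and list the variants separating each excluded isolate from all members. Examine reads where methods conflict, because they treat indels, intergenic changes and tandem repeats differently. Make final assignments together with whatever traceback you can recover.

This approach rests on limited experience with Listeria. The reasoning should carry over, but your controls and the whole-genome comparison are the test of whether it works for these Salmonella.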